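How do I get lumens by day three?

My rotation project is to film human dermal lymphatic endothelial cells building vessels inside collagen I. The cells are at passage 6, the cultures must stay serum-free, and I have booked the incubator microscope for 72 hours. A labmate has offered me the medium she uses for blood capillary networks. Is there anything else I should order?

Most people would borrow that blood endothelial mix of IL-3, SCF, SDF-1α, FGF-2 and insulin unchanged. You would mainly film cords that seem to break up. Order four drugs to oppose regression, and add them to her medium: forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Feed as soon as the collagen sets, and renew everything at 48 hours. Hollow, branching networks should emerge within 48–72 hours without VEGF-C or phorbol ester. Support is largely visual and from one laboratory, so film a well without the drugs too.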